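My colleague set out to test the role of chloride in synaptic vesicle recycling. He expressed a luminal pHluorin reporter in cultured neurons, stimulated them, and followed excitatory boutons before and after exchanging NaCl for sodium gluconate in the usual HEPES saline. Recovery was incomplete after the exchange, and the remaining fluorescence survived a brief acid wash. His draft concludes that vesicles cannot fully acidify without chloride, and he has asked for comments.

Most people would begin with this same swap, holding everything else constant. Unfortunately, removing chloride makes the endpoint sensitive to buffer enclosed at endocytosis, so a HEPES concentration that is harmless in the control can leave a plateau in gluconate. The acid wash places the signal inside the cell but cannot explain why it remains.

Before keeping his conclusion, he should run chloride, gluconate and non-buffering methanesulfonate at both 5 and 25 mM HEPES, changing solutions shortly before imaging. He should normalise to the rise at stimulus end and let the fitted plateau vary. He also needs a rate independent of endocytosis, obtained by applying pH 5.25 MES saline straight after stimulation and fitting the protected signal at about five frames per second.

I would expect full recovery with low HEPES or methanesulfonate, but slow acidification with either substitute. In that case, the draft should say that chloride accelerates acidification and that the plateau depends on buffering. This expectation rests on limited culture evidence. Should the plateau survive every change, retrieval, free calcium and an actual need for chloride all deserve investigation.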